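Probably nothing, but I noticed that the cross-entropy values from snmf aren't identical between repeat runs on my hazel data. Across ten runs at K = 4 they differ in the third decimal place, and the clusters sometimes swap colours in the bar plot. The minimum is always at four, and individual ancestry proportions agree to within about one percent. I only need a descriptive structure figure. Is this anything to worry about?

No, that's normal. Each snmf run uses a random start and masks a random set of genotypes to calculate cross-entropy, so tiny differences are expected. The colours swap because cluster labels are arbitrary. A consistent minimum at four and ancestry agreeing within one percent indicate a stable solution.

For the figure:

- Plot the run with the lowest cross-entropy at K = 4, as there's no need to average such similar runs.
- Sort individuals by site or main ancestry, and assign the colours yourself.
- Save that Q matrix so you can redraw the same plot later.

In the methods, give the range of K tested and say that you show the best of ten closely agreeing runs.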